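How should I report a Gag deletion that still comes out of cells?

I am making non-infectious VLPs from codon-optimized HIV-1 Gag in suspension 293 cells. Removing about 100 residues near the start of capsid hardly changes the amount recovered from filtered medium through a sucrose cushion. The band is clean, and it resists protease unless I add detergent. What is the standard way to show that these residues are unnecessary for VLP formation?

Best answer: Most people quote pellet-to-lysate ratios, but those can look normal for a mutant that makes no recognizable VLPs. The suspected culprit is Gag-laden vesicles, which could also resist protease. How often this happens is unknown, so check by thin-section electron microscopy. Fix cells at harvest from replicate transfections, with intact Gag alongside. You want budding and free spheres of roughly 100 nm. If you get only dense stretches of membrane, put the pellet under the microscope too. Without pictures of particles, report "released in pelletable form" and leave out "unnecessary."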